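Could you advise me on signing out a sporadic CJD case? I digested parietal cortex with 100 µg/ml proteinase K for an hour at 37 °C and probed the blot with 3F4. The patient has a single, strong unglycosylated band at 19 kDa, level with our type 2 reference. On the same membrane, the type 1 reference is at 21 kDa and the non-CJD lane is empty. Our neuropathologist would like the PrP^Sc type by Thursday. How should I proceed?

The standard reading takes 21 kDa as type 1 and 19 kDa as type 2, and its weakness is that apparent size can depend on the antibody and digestion. That matters when 1E4 is used after only 5–10 µg/ml proteinase K, where type 1 or protease-sensitive abnormal PrP can imitate the type 2 band.

Your blot, however, used 3F4 after 100 µg/ml. The band has already survived stringent digestion, and your references confirm that the run separates the types and removes normal PrP. The standard reading applies, so I would finish as follows.

1. Call the sample type 2. You need no additional enzyme doses or second antibody.
2. File the image with the three control lanes visible, and record the region sampled.
3. Write: "Parietal cortex contains type 2 PrP^Sc, with a 19 kDa unglycosylated fragment detected by 3F4 after proteinase K at 100 µg/ml for one hour at 37 °C."

Your neuropathologist can then combine this with the codon 129 genotype and histology to give the full subtype.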